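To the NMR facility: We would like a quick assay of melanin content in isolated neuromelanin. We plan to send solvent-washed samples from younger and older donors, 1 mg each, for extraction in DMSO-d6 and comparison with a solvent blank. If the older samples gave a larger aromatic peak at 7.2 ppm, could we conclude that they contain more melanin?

Reply: That inference assumes that whatever comes out with the pigment is pigment. Bulk measurements also count fellow travellers, much as protein inside small vesicles inflates estimates of free cytosolic protein when both stay in one supernatant.

Your pellets can release loosely held compounds, which loom large because only about 5% of the material dissolves. You could mistake extra carryover for an age effect.

So no: the 7.2 ppm peak washes out, and proton-poor melanin is effectively invisible here. We can describe the associated lipids instead. We would stir each sample very slowly for 48 hours, collect about 8,000 water-suppressed scans, and repeat on the same pellet two or three times. We would assign only lasting peaks, after checking their diffusion against the lipid signal at 5.1 ppm.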